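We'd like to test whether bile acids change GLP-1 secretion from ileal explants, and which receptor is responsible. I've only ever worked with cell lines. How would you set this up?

I'd use mouse distal ileum in short static incubations. TGR5 (GPBAR1) is the likeliest receptor, while FXR tends to suppress GLP-1 production over longer periods.

1. Collect the last 5 cm into cold, oxygenated Krebs buffer. Open, rinse and cut into 3 to 5 mm pieces, randomizing across treatments because L cell density varies along the gut.
2. Equilibrate for 30 minutes at 37°C in gassed Krebs with 5 mM glucose, 0.1% fatty acid-free BSA and a DPP-4 inhibitor. Finish within about three hours, since explants deteriorate quickly.
3. Collect a 30 minute baseline, then treat for 30 minutes with vehicle or taurodeoxycholate at 10, 100 and 1,000 µM. Use 10 µM each of forskolin and IBMX as your positive control.
4. Chill, spin and freeze supernatants for a total GLP-1 ELISA. Normalize to baseline or tissue GLP-1 content, and check LDH release, since detergent damage can mimic secretion.
5. Compare INT-777 (TGR5 agonist) with GW4064 (FXR agonist). Loss of the bile acid response in Gpbar1 knockouts versus littermates is your strongest evidence.

Start with about six mice per group, with triplicate pieces, counting each mouse as one replicate.

If knockouts aren't available, TGR5 knockdown in GLUTag cells gives supporting evidence. Use Ussing chambers if the side of exposure matters, since TGR5 acts basolaterally.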